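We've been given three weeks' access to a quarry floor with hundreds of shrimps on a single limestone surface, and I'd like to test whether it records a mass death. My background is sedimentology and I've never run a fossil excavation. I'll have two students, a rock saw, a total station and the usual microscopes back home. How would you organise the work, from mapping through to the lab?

I'd spend most of the time mapping and cut late. You need to establish whether the shrimps are carcasses and whether they arrived together, since accumulated moults, gradual deaths and current sorting can all crowd a surface.

- Use days 1 to 3 to confirm that it really is one surface, log the section and set up a 1 m grid with fixed control points. Agree ownership and a repository, and have a crustacean specialist check your scoring scheme.
- On days 4 to 12, make a photomosaic with about 70% overlap, then number and survey every shrimp. Record carapace length, heading, which side is up, curvature, articulation and associated fauna. Have both students independently score the same 30 to check consistency. If time runs short, use random squares.
- Spend days 13 to 18 lifting 30 to 50 specimens across all preservation types, plus oriented blocks through the bed. Practise on barren rock, cut wet with eye, ear and dust protection, and leave 5 cm margins. Mark north and way up, keep counterparts, and leave analytical samples unglued.
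- Keep the remainder for bad weather and counts on neighbouring planes, which give you the background abundance.

Score carcass, moult or uncertain from the outset. Muscle or gut contents are the best evidence of a carcass. If the bed routinely preserves muscle, an empty, articulated body suggests a moult, especially with a displaced or missing carapace. Otherwise, rely on disarticulation and depositional context, and leave more uncertain. Don't count layered cuticle as evidence of a carcass, since thin-shelled moults can keep even their fine inner laminae. A 365 nm torch under a tarpaulin helps locate phosphatised muscle, but cuticle glows too, so check for fibres.

Back home, use thin sections to check whether the shrimps share a lamina, looking for grading, microbial mats and burrows. Verify your field scores under the microscope, then analyse size, orientation and clustering separately for carcasses and moults.

Abundant carcasses at a similar decay stage on one lamina would support mass death, especially if other species died too. Mixed decay stages favour gradual accumulation, while alignment and size sorting indicate transport, which can also follow a mass death.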